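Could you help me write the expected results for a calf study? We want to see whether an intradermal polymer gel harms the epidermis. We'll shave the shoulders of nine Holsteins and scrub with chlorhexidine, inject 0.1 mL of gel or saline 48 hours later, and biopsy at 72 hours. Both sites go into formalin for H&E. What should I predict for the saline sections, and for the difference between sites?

Start with the whole history of a saline site, which includes a blade, an antiseptic and friction. You have no sample that escapes these. Whenever a reference condition nudges the measurement in the same direction as the treatment, the gap between them understates what the treatment can do.

People running gene-silencing screens can be caught this way. Their negative-control RNA sometimes dims the reporter, possibly by silencing an unintended gene, and candidates that dim it equally are recorded as having no effect on it. If preparation injures your calves' epidermis, a harmful gel could be recorded as innocent too.

I therefore wouldn't promise normal controls. Horse skin that has been shaved and scrubbed can look fine yet show focal microscopic ulcers, with mostly lymphocytic inflammation around vessels, three or so days afterwards. I can only suspect this in cattle, so write that such a background is possible and would narrow the difference. Then settle it with pilot biopsies at 72 hours, comparing prepared, uninjected skin with untouched skin. If ulcers appear, try gentle clipping and defer the shave until immediately before biopsy. That change is unproven, so confirm that it gives intact controls before using it to judge the gel.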